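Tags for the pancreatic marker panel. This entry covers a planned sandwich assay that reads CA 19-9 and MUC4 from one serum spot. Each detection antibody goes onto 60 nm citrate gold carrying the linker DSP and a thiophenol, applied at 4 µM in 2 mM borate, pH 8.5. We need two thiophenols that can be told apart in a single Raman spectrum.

The reporter goes directly onto suspended citrate gold, so its para group decides whether the batch survives.

1. Exclude amino, hydroxy and methoxy, however attractive their spectra. These electron donors aggregate this colloid despite being polar, and DSP does not rescue amino or methoxy.
2. Shortlist nitro, cyano and trifluoromethyl. Their Hammett σp values lie well above the aggregation boundary near −0.2.
3. Compare spectra next. Nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹) give well-separated bands.
4. Add 2 µL of 2 mM reporter in acetonitrile to 1 mL of gold (2.6 × 10¹⁰ particles/mL). Vortex, rotate for 5 min, spin for 10 min at 5,500 rpm as your rotor requires, and resuspend in 1 mL of borate. Continue immediately, because this guidance covers fresh coatings.
5. Compare colour and 539 nm absorbance with dispersed nitro and solvent-only controls. Repeat after adding linker and antibody, and in serum, since dispersion in buffer does not guarantee either.
6. Once both tags pass, use nitro for CA 19-9 and cyano for MUC4.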